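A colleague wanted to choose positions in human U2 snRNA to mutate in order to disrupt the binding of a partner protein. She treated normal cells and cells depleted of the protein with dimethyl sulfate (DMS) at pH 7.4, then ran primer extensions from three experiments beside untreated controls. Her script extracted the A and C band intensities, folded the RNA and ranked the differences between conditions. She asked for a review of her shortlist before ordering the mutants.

The usual approach keeps only A and C because they are the main targets of DMS, but it can erase part of a footprint. Reproducible U stops in cellular RNA may mark pseudouridine, which is sequenced as U yet appears to react more readily. A strong G band can also vanish when a protein binds. Her shortlist should be rebuilt as follows.

1. Return to the unmasked gels. Record all U and G stops that consistently exceed the untreated lanes, and display them separately in the profile.
2. Enter G and U as missing only in the folding input.
3. Compare reactive uridines with known modification sites, then test them with the carbodiimide CMCT. Treat about 30 micrograms of total RNA, never exposed to DMS, with 0.17 M CMCT in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C.
4. Precipitate, then incubate for four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4. Adducts leave G and U but remain on pseudouridine.
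5. Map stops beside a control without CMCT. Widespread G and U stops suggest incomplete reversal, and positions with strong natural stops cannot be assigned.
6. Read sites positive in both assays as probably accessible pseudouridines, and CMCT-only sites as probably shielded ones. DMS-only sites may be ordinary uridines in unusual surroundings. Silence proves neither pairing nor lack of modification.
7. For further support, probe an unmodified transcript beside identically refolded cellular RNA, looking for bands confined to the latter.
8. Rank the changes again with all four bases included. A 1.5-fold change averaged over at least three experiments is conventional, though it does not prove contact.

The link to pseudouridine rests on little evidence, and results vary between laboratories, so she needs her own CMCT lanes. Otherwise, she could blame a mutant's defect on a lost contact when she had also removed a modification.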